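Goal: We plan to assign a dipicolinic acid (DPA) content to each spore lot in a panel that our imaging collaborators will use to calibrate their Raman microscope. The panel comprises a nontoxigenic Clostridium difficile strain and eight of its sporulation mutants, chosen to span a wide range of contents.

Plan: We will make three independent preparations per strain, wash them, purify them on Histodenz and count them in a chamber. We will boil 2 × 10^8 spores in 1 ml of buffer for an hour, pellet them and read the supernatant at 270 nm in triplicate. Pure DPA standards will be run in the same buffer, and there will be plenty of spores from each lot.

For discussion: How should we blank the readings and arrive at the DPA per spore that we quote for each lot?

Reading a boiled supernatant at 270 nm works for ordinary spores because they hold so much DPA that it dominates the absorbance. Our panel deliberately includes spores that may hold very little. Boiling also releases nucleotides, nucleic acid fragments and protein, and in the poorest lots these could supply most of the signal. We would then overstate the low values and hand our collaborators a calibration with a false intercept and slope.

A buffer blank removes none of that material. Supernatant from unboiled spores would account for some residual Histodenz, which also absorbs in the ultraviolet, but would miss whatever heat releases. It might also contain real DPA from leaky mutants. A DPA-free mutant looks more attractive as a blank, yet sporulation mutations can alter the coat, cortex and retained mother cell debris, so we cannot assume that one strain's background represents another's. Triplicate readings would simply reproduce the error.

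Other parts of the plan worry us less. An hour of boiling should release essentially all the DPA, and chamber counts avoid the bias that poor germination would introduce into colony counts. Histodenz may favor the denser, fuller spores, but we are assigning values to the purified lots themselves, so that selection is acceptable as long as our collaborators receive the same material.

What we need is a way to separate DPA from the other absorbers in each extract. Terbium fluorescence would be more selective, though phosphate and other extract components can suppress it. Chromatography lets us keep both our extraction and our detection wavelength, and we have enough spores to concentrate the weakest samples.

We should therefore run the supernatants on reversed-phase HPLC with an acidic mobile phase and integrate the DPA peak at 270 nm against our pure standards, using boiled buffer as the procedural blank. The acid also dissociates calcium DPA, so samples and standards are measured in the same form. As one precaution, we should check the peak's spectrum against the standard in the lowest lots, where a coeluting compound would matter most.

We will multiply concentration by extract volume, divide by the counted spores, and quote mean femtomoles per spore for each lot, with an uncertainty that includes counting. Lots below the quantification limit get an upper bound. Direct absorbance may prove adequate for the parent strain, but we are fairly sure it is unsafe across this panel.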